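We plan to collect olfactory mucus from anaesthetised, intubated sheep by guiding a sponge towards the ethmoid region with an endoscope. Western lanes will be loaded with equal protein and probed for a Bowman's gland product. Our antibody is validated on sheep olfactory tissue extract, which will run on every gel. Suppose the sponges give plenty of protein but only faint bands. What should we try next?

Most people would blame the antibody's species reactivity, but it is validated in sheep and you have a control on each gel.

Consider instead that you are touching one spot near a hard-to-reach source. Wherever other secreting tissue borders such a source, its fluid may dominate the collector, and equal loading then fills each lane with irrelevant protein.

Here the unwanted contributor would be respiratory mucosa, and you might wrongly decide that the glands secrete little of your target. This probably happens in people, where limited evidence shows that a small head-down lavage is about tenfold richer in the gland marker LCN15, per unit protein, than a sponge placed in the olfactory cleft. Sheep noses are built differently, so for them it is only a suspicion.

Pilot a small pooled lavage against the sponge in opposite nostrils. The human recipe is 1 mL of saline at 37°C held for one minute, but work out the volume, head angle and airway protection with your veterinarian. Collect respiratory mucus from near the nostril too. Divide each sample's marker-to-protein ratio by the respiratory ratio, and adopt the method with the greater enrichment, however little protein it yields.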